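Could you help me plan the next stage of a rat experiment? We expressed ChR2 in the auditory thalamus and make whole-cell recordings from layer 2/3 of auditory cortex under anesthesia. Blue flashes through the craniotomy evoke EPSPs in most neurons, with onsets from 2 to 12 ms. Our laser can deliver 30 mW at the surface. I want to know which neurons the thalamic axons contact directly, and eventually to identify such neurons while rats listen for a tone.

Use topical tetrodotoxin (TTX) alone to sort a calibration set, then derive a latency cutoff for the behaving rats.

In slices, TTX usually silences all evoked release, and 4-aminopyridine (4-AP) is added to restore direct responses. In vivo, strong light keeps direct EPSPs alive in TTX, presumably by depolarizing terminals enough to release transmitter. Indirect EPSPs need spikes and disappear. Adding 4-AP by default would expose your rats to a needless convulsant.

1. Deliver about 20 mW in a spot about 400 µm wide, using 2 ms pulses singly and in short trains. Measure baseline EPSP amplitude and onset. Dimmer light can delay direct responses until they resemble indirect ones.
2. Put 1 mM TTX on the surface. That is roughly a thousand times the slice concentration, but less might leave deep neurons firing and relaying input.
3. Wait until current injection no longer evokes spikes, then repeat the stimuli. A surviving EPSP marks a connected cell. A lost EPSP means no detectable direct input, although weak contacts could be missed.
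4. In some cells, confirm that topical 20 mM NBQX and 30 mM AP5 abolish the surviving response. Check sections for opsin-expressing cortical cell bodies, which could imitate thalamic input.
5. With roughly 15 cells, choose the pre-drug latency that best divides the groups. Expect direct onsets within about 5 ms.
6. Classify cells during behavior by that cutoff, with identical illumination and no drugs. If the calibration groups overlap substantially, continue using TTX.

The supporting evidence is limited to mouse motor cortex, and the minimum TTX dose is unknown. Check the approach in your rats on a known target, such as the thalamic recipient neurons of the middle layers. If that input fails in TTX, examine illumination and expression before considering 4-AP. Recalibrate for deeper targets, weaker expression or dimmer light.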